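How much of a fusion's behaviour belongs to the molecule under study? A bacterial protein may be exported into host cells with a reporter enzyme on one end, yet scarcely at all with it on the other. Both fusions can be abundant, so the fault possibly lies in masking or misfolding.

Brightness is equally weak reassurance in leaf imaging. Two partners bearing complementary parts of a fluorescent protein can glow in either pairing, but in different sets of organelles, perhaps because one tag conceals a small partner's sorting signal.

In each, the assay appears healthy while the attachment shapes its answer.

**Worked case**

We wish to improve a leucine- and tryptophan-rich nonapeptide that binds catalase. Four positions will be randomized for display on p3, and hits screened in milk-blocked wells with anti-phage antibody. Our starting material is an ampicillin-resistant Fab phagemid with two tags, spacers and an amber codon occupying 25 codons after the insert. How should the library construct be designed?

The inherited linker sits against the peptide as the reporter and fluorescent tag sit against their proteins. Good phage yields would therefore say little about its influence. In this system, the particular danger is added background: peptide and long tagged linker together can bind blocker-only wells, even when control clones do not. Selective variants would then be discarded. The reason is unresolved, and the best spacer length has not been mapped.

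Start with signal peptide, peptide, three alanines and p3, removing tags and amber codon by inverse PCR. Before randomizing, test the parent peptide in both vectors, using matched virion dilutions on catalase and milk alone, with peptide-free phage for each. Extend the spacer only if catalase binding is lost. If the short version binds with low background, build the library there.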